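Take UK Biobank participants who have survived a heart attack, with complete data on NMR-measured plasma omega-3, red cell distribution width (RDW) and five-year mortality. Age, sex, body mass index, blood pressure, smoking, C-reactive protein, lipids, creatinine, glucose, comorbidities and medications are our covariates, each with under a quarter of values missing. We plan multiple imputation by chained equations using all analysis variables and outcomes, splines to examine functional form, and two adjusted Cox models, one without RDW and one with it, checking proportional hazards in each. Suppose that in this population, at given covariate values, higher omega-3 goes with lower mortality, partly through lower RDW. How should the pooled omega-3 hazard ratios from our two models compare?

Your comparison depends partly on whether imputation preserves the relationships among omega-3, RDW and death. All three are fully observed, so only the adjustment variables are being filled in. Including the outcome, ideally as the event indicator and cumulative hazard estimate, avoids the usual dilution of covariate effects. To reverse the comparison, missing values would have to differ substantially from their predictions in ways tied to both RDW and omega-3. With under a quarter missing per covariate and a rich imputation model, that is unlikely. Fitting both models to the same imputed datasets also means that much of any residual error is shared.

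Hazard ratios are also non-collapsible, so adding a strong predictor such as RDW can move the omega-3 estimate slightly away from 1 even without mediation. This matters most when events are common. Most of these survivors should be alive at five years, so the effect should be small and would mask only a very weak pathway through RDW.

Expect the pooled omega-3 hazard ratio to be below 1 without RDW, and closer to 1 but still below it with RDW. Purely as an illustration, 0.80 per standard deviation might become 0.84. The first estimates the overall adjusted association, and the second estimates what remains at equal RDW. The gap depends on how much runs through RDW and may be modest. Pool the log hazard ratios with Rubin's rules, and treat the percentage attenuation as an approximate description rather than an exact causal proportion.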